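This method is for comparing how long dried virus stays infectious on nonporous materials. The usual approach puts identical drops on each, but drops spread farther on wettable surfaces, giving fewer infectious units per wetted area. On coated glass without antiviral agents, in cool, humid air, expect survival to be roughly five to ten times shorter at a water contact angle of 20° than at 60°. Crediting that whole gap to surface chemistry probably overstates its effect.

For purified influenza virus and feline calicivirus in saline on plain glass, this surface density sets how long virus stays detectable. Spreading a dose over ten times the area shortens survival about fivefold, while different doses at equal density last about equally long. Lower density probably contributes on wettable coatings too, but predicts only about a twofold gap between 20° and 60°. Faster drying may explain the remainder, as may coating chemistry or poorer virus recovery.

Photograph drops beside a scale, time their drying, and report density as concentration × volume / wetted area. On plain glass, hold density equal between conditions, or vary it deliberately.

Where footprints differ between materials, test a low-risk surrogate on the most and least wettable, using both identical and density-matched drops and measuring recovery just after drying. A gap that persists at matched density and equal recovery indicates a drying or material effect.

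To compare materials apart from spreading, matching density is then the first thing to try. Either wet the same marked area with the same dose and volume, or set each concentration to target density × footprint / drop volume. For example, 10⁴ units/mm² requires 5 × 10⁴ units on 5 mm² and 1.2 × 10⁵ on 12 mm². Adjusting concentration does not equalize drying times.

One way to measure survival uses 2 µL drops containing 10⁵ TCID50 (median tissue culture infectious doses) before any adjustment, held at 25 °C and 50% relative humidity. Sample from deposition until virus is undetectable, fit log titer against log time excluding time zero, and report when the curve reaches a common detection limit, with confidence intervals.

For other materials, contact angles above 60° or soiled deposits, record footprints anyway, and run the two-material check before matching a whole series.

Identical drops are right when footprints are similar, or when spreading is part of the performance being measured, as with splashes on a coating. By default, use identical drops and report density, adding the matching check when you need to separate the material's effect from spreading.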